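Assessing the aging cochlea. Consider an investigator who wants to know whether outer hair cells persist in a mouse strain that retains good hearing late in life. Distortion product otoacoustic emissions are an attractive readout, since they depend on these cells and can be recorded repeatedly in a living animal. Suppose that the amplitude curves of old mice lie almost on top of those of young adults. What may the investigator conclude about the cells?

Overlapping curves show that emissions were maintained under the test conditions. They do not rule out extensive cell loss. Where well-hearing mice slowly lose outer hair cells from the apex, amplitudes can be close to youthful with only about a quarter to a half of the cells left at the nominally matching place. The explanation is unsettled, and the size and location of the gap should not be assumed across strains or stimulus levels.

Survival is therefore measured in fixed tissue, ideally from the recorded ears. Hair cells are labeled with phalloidin and an antibody to myosin VI, and the inner and outer cells are tallied separately over 100 μm at positions from apex to base. For each position:

Percent survival = 100 × count / mean count there in 2-month-old mice of the same strain.

Each position is judged alone, because an intact base cannot vouch for the apex. Counting is terminal and does not test function, so it accompanies the recordings. Keep fixed cochleae by default, and count them before making any claim about survival.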